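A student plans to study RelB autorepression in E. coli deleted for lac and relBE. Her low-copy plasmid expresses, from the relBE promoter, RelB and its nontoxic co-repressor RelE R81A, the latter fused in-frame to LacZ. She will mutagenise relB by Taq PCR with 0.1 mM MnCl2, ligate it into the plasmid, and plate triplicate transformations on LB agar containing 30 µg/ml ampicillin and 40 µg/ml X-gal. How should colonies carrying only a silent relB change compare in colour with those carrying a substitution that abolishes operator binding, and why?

X-gal screening was developed for E. coli with no competing beta-galactosidase activity, and it relies on colonies remaining healthy while colour reflects production of active enzyme. Those conditions hold here. The lac deletion removes background, the relBE deletion removes chromosomal RelB that could complement a mutant, and R81A prevents RelE toxicity when the promoter is derepressed. Low copy number also helps keep basal colour down.

The less standard feature is that the reporter is attached to part of the repressor. RelB binds the operator through its N-terminal ribbon-helix-helix domain and holds RelE through its C-terminal region, with RelE greatly strengthening repression. A large, tetrameric LacZ partner could conceivably obstruct that complex. To erase the colour difference, however, it would have to remove nearly all repression. LacZ commonly tolerates proteins fused to its N terminus, the DNA contacts are made by unfused RelB, and RelB retains some repressor activity alone. Partial interference would raise the background while leaving the direction of the comparison unchanged. Nothing given suggests complete failure, and plating the unmutagenised plasmid alongside will show the baseline.

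X-gal product also accumulates, and an autorepressed promoter must leak enough to make its own repressor. Repressed colonies may therefore turn pale blue, especially on prolonged incubation. This is unlikely to hide the large increase from derepressing a strong promoter if plates are compared at the same age.

Colonies with a silent relB change should look like the parent, white to pale blue, because unchanged RelB and its RelE co-repressor bind the operator and keep transcription of the fusion low. Colonies with a substitution that abolishes operator binding should be distinctly darker blue, because the promoter is released and much more RelE R81A-LacZ is made. They should remain viable because that RelE is nontoxic.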